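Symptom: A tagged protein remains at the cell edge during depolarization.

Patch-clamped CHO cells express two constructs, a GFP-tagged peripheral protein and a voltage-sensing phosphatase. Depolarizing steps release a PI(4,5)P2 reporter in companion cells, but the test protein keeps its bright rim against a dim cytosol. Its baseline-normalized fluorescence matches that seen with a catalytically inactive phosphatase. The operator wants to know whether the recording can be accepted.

Action: Accept the recording. A hidden baseline loss is a concern in rapamycin recruitment systems, where the co-expressed Lyn11-FRB anchor can reduce membrane binding in test and control cells alike before imaging starts. Here, voltage switches on the enzyme and the cells contain no such anchor, so there is no anchor-omission control to run. Keep the usual normalization and the comparison with the inactive mutant. Report that the protein remains bound through brief PI(4,5)P2 depletion, and restrict that statement to the duration of the voltage steps.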